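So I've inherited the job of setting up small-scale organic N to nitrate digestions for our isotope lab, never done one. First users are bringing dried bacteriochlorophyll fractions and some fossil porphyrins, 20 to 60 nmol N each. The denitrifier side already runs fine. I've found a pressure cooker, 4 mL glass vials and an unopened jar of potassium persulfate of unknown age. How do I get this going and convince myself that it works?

I'd use strongly alkaline persulfate and prove it on real pigments before accepting samples. Your main obstacles will be the reagent blank and incomplete oxidation. Buy low-nitrogen persulfate, or recrystallise yours two or three times from water no hotter than 60 °C. You'll also need low-nitrogen NaOH and PTFE-lined caps, avoiding nitrogen-containing cap resins. Bake the vials at 450 °C for four hours.

Dry each sample as a thin film, removing all solvent because it consumes oxidant. Add about 1 mL of fresh 0.05 M persulfate in 0.5 M NaOH (1.35 g and 2.0 g per 100 mL), cap tightly and sonicate. Don't cut the NaOH, since persulfate consumes base as it decomposes and porphyrins seem to need a large excess. Cook on a rack for an hour at 15 psi, or about two hours if your cooker only reaches 10 to 12 psi. Weighing vials before and after catches leaks. The digests should finish colourless and alkaline. Adjust them with HCl to the pH your denitrifier operator uses, going slowly because it's easy to overshoot.

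For validation, run triplicates of blanks, nitrate standards, USGS40 and USGS41a, plus chlorophyll a and a porphyrin such as vanadyl octaethylporphyrin, both measured by EA. Cover 20, 40 and 60 nmol N. The pigments are the real test, since amino acids digest easily. I'd want at least 90% recovery, blanks below about 1 nmol N, and blank-corrected δ15N within about 0.5‰ of the reference values on three separate days. Pool several blanks to measure their δ15N for the mass balance correction.

The vanadyl standard should digest without UV, but natural fractions and other metal complexes may not. Give those six hours of UV in dichloromethane in capped vials before drying, and drop that step once splits with and without it agree in yield and δ15N.

If only the pigments give low yields, check the NaOH strength first, then rinse an emptied vial with solvent, where colour reveals undigested film. If the amino acids are low too, suspect the persulfate or cooker temperature. A nano-EA lab is the fallback for anything that won't digest.

Ask users for a blank HPLC fraction dried alongside their samples, because acetonitrile or ammonium buffer residues can swamp this little nitrogen.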